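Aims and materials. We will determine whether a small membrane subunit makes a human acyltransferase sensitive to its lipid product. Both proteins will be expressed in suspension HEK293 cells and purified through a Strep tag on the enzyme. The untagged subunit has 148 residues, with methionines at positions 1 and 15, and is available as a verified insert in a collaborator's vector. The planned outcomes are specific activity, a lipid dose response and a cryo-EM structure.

Construct preparation. We will not transfer the insert with its flanking bases. Such remnants can make a shortened subunit predominate, and purification through the enzyme would not exclude it. Our forward primer will contain only a clamp, the cloning site, a Kozak element and the native coding start. Residue two will stay unchanged and the N-terminus untagged, since either alteration could disturb regulation. A control will begin at methionine 15. Both plasmids will be sequenced from the promoter through the downstream junction.

Acceptance criteria. The control lacks 14 residues, or about 1.5 kDa at 0.11 kDa per residue. On a gel resolving that difference, the intended subunit must form one band above the control. A doublet or matching band will prompt mass spectrometry.

Interpretation. We will assay enzyme alone, intact complex and deletion complex together. If all three behave alike, we will investigate the construct before reporting absent regulation or collecting images. Missing density alone will not be called flexibility. These precautions rest on limited evidence, and downstream initiation remains a plausible but unproven mechanism.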